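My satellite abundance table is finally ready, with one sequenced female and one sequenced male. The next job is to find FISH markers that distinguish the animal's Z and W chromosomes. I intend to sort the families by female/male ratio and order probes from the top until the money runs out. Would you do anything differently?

Yes. Save at least half your budget for families chosen regardless of ratio, including highly and moderately abundant tandem repeats. Autosomal copies can hide W enrichment, and equal amounts can sit at different places on Z and W. Even your top ratio, however large the excess, could reflect an autosomal polymorphism.

Spend the rest on biased families, most abundant first, keeping rare ones with ratios of at least 2 or no male reads as possible W-exclusive probes. The split is a rough guide, so check signal positions in several animals per sex.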